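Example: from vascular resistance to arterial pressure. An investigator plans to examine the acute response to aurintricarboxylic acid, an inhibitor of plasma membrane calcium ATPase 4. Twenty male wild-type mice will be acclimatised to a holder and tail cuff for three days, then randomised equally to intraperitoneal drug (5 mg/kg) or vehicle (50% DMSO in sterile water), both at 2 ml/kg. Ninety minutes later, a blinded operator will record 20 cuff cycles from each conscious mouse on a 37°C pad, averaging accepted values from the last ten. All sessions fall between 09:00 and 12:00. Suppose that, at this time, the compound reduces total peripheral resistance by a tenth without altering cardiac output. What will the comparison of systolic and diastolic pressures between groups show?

Mean arterial pressure is approximately cardiac output multiplied by total peripheral resistance, since venous pressure is small. A fall of a tenth in resistance at constant output therefore lowers mean pressure by a tenth, roughly 10 mmHg in a mouse. Reflex compensation needs no further allowance, because the stated resistance and output are those prevailing at the time of measurement.

The injection and solvent could have effects of their own. A 25 g mouse receives 50 microlitres, containing about 1.1 g/kg of DMSO, which may cause transient irritation and haemodynamic changes. However, both groups receive the same amount, and the disturbance should largely have settled by 90 minutes. Distorting the comparison would require an interaction between solvent and drug approaching the size of the drug effect, and nothing here suggests one.

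The cuff also deserves consideration. Tail measurement was established in rats and adapted to mice, and it depends on a compressible artery with enough flow to detect as the cuff deflates. Cold or frightened mice constrict their tails and can give poor readings. These animals are warmed and acclimatised, the early cycles are discarded, and a vasodilator should preserve or improve tail flow. The reading depends on the cuff pressure at which flow returns, so modest dilation is unlikely to create an opposing error of 10 mmHg. Diastolic pressure is inferred less directly and will be the less precise value.

The treated group should therefore show lower systolic and diastolic pressures, each by roughly 10 mmHg. For illustration, vehicle readings of 120/90 would become about 110/80, with little change in pulse pressure if stroke volume and arterial compliance remain similar. Assuming a rough standard deviation of 8 mmHg between animals, the difference has a standard error near 3.6 mmHg, so the fall is likely to be detected, more clearly for systolic pressure.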